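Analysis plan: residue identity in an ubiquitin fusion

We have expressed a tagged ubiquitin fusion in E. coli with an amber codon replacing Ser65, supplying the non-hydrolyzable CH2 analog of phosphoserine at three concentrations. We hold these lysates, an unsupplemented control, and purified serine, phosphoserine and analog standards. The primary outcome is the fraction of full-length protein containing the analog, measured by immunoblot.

We will use the shortest Phos-tag run that gives a compact, separated analog standard, allowing serine and phosphoserine to co-migrate. Although its higher second pKa suggests an intermediate position, the analog can run far above both. Running until the other two separate could diffuse its band and understate incorporation. We will blot the whole resolving gel and report upper / (upper + lower), counting the upper band only if it matches the analog standard and requires supplementation. Evidence for this band order is narrow, so our standards will settle the spacing.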